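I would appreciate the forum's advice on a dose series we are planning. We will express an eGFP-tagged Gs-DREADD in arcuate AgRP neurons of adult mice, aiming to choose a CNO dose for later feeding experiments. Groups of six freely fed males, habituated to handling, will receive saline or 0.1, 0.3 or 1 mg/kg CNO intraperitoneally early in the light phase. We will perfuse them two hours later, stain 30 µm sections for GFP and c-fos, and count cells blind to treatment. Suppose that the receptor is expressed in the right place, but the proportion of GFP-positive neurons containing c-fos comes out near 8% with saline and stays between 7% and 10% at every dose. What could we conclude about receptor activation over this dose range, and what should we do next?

We could conclude that these doses produced no detectable rise in c-fos at two hours, but not that the receptor stayed inactive. Fos is a dependable reporter for Gq-DREADDs, which raise calcium and drive vigorous firing. Our receptor raises cAMP. That can induce fos through CREB, but it could also alter excitability or peptide release without pushing cells over our staining threshold, particularly in fed mice whose AgRP neurons are relatively quiet.

Could we have missed a response for a simpler reason? A ceiling from handling stress or constitutive receptor activity doesn't fit a baseline of 8%. Two hours is a reasonable time to catch Fos protein, placement is correct, and blind counting makes bias unlikely. Noise among six mice could hide a small effect, but hardly the widespread recruitment we were hoping for.

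Other explanations survive. The saline counts show that the stain detects something, though not that it detects modest induction. The CNO could be faulty or the doses too low, and GFP shows that the receptor is present without showing that it couples. A flat series cannot separate these possibilities from successful signalling with little Fos. If we simply escalated until Fos appeared, we might choose a needlessly high dose, with more risk of off-target effects from conversion to clozapine.

Since we want a dose for feeding experiments, we should next measure feeding itself. We would give saline and the same three doses, freshly prepared, in counterbalanced order early in the light phase, recording intake at one, two, four and 24 hours. We would then choose the lowest dose that reliably increases eating. If intake were also flat, receptor function would remain unproven, and we would need to test coupling directly before going higher.

We should take two precautions. Receptor-negative mice should receive the same doses, and injections should be about a week apart, with intake back at baseline, because Gs-driven feeding may persist for days. We can be confident that flat Fos alone doesn't establish failed activation, but only tentatively expect increased feeding by 1 mg/kg.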